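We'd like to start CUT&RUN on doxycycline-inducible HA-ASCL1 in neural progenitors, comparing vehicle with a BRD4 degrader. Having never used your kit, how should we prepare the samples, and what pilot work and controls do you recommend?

Start with fresh, unfixed cells and a small pilot, and first check whether the degrader changes HA-ASCL1 levels. BRD4 loss can suppress doxycycline-driven transgenes, and ASCL1 turns over quickly, so reduced expression could look like reduced binding. Removing a coactivator can sometimes raise transgene expression instead, and extra protein could hide weaker binding, so check for a change in either direction.

1. Establish the treatment window. Try 0.1–1 µg/ml doxycycline for 12–24 hours, as longer induction promotes differentiation. Add degrader for the last 1, 2 and 4 hours, blot nuclear extracts quantitatively for BRD4 and HA, and choose the earliest time with good depletion. If ASCL1 differs between arms, titrate doxycycline in the degrader arm on that exact schedule until it matches vehicle. HA staining will show whether induction is uniform.

2. Harvest gently with Accutase, aiming for single cells above 90% viability. Use 500,000 per reaction initially, counting after treatment, and wash at room temperature before binding to concanavalin A beads.

3. Titrate digitonin over roughly 0.01–0.05%, choosing the lowest concentration that makes over 95% of cells trypan blue positive.

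4. Test one or two HA antibodies, ideally validated for CUT&RUN, at 1:50 and 1:100 overnight at 4°C. Include IgG, H3K4me3 as a positive control, and anti-HA on uninduced cells to reveal nonspecific peaks. Follow the kit manual for digestion.

5. Sequence the pilot to about 5–10 million paired-end reads per sample, using cleanups that retain inserts below 120 bp. Look for E-box motifs and peaks near DLL1, DLL3 and HES6. Low DNA yield is normal for transcription factors, so make libraries even if you see no trace.

6. Run the comparison with three biological replicates, matched vehicle and both arms processed together. Add equal spike-in per cell, because normalizing to read depth can hide a global loss. Spike-in does not correct for unequal ASCL1, so save cells from every sample for a blot to confirm matched levels and BRD4 depletion.

If native signal is weak, try 0.1% formaldehyde for 1–2 minutes. Isolated nuclei are a good alternative when cells clump.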